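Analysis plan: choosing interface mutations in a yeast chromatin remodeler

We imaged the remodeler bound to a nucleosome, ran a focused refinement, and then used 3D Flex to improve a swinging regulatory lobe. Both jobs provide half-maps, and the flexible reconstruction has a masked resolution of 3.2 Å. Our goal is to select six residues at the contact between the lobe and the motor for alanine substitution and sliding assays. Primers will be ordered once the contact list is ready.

The natural first move is to pick contacts from the flexible map, but its halves share a deformation model, and tight masking can hide overfitted solvent noise. We will first compare both jobs' unmasked Fourier shell correlation curves out to Nyquist. A high-frequency plateau, bump or rise unique to 3D Flex makes detail from its onset onward suspect. In that case, we will use that map only to place the lobe, filtered well short of the onset, and refine the full model against the focused map. Contacts lacking side-chain density there will remain tentative candidates.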